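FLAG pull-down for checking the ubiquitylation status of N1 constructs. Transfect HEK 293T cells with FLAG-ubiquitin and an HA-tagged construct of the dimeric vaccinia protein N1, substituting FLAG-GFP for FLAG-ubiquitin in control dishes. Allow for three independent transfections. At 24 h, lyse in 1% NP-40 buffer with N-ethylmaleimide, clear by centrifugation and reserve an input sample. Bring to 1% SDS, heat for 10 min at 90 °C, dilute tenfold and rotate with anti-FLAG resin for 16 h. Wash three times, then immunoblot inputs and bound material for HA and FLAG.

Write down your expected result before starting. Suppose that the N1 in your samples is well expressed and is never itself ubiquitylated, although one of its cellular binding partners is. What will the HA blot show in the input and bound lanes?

I need a route by which unmodified N1 could reach the resin. NP-40 may preserve its association with the ubiquitylated partner, but ten minutes at 90 °C in 1% SDS should dismantle both that complex and the N1 dimer. Could they re-form overnight? Dilution leaves 0.1% SDS, partly taken up into NP-40 micelles, so the antibody can work and some refolding is possible. Yet a re-formed N1 dimer still carries no FLAG. Recovery would require the partner to refold too and find N1 in dilute lysate, then hold on through three washes. I would expect a trace at most.

What about accidental covalent links? N-ethylmaleimide, besides inhibiting deubiquitylases, caps free cysteines, so it suppresses disulfide formation during heating. It has only one reactive group and will not crosslink N1 to its partner.

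The resin can also shed antibody chains at about 25 and 50 kDa if boiled, and a cross-reacting secondary could make the light chain resemble monoubiquitylated N1. However, that band would appear equally with FLAG-GFP, as would N1 sticking to the beads or tubes.

I expect a strong HA band at roughly 15 kDa in both inputs, without a ubiquitin ladder, and no specific HA signal in either bound lane, whether at the monomer position or above it. The ubiquitylated partner will be captured but has no HA tag. The FLAG blot should confirm successful capture, showing a conjugate smear with FLAG-ubiquitin and a band near 28 kDa with FLAG-GFP.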